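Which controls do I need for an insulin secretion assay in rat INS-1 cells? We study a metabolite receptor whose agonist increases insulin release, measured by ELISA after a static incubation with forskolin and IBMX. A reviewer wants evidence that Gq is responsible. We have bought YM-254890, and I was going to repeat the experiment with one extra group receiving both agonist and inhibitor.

The essential control is your stimulus plus YM with no agonist, and you should run it first. In GLUTag cells, as little as 100 nM YM cuts forskolin/IBMX-evoked GLP-1 output, for reasons that remain unknown. If insulin release behaves similarly, your extra group would look like successful receptor blockade even with the agonist working normally.

For GLUTag, the remedy is to use the protein kinase C activator PMA at 300 nM, whose response withstands YM. I cannot promise that either behavior carries over to INS-1, so check in your own cells.

Find the lowest YM concentration that almost fully blocks agonist-evoked calcium, beginning around 100 nM with a 15–30 minute preincubation. At fixed glucose, try that dose against secretion driven by PMA, by 50 mM KCl and by your current mixture. Keep a stimulus that is unaffected and still reveals the agonist's action.

Then show the reviewer raw insulin values and 100 × (stimulus with agonist / stimulus only − 1), computed within each inhibitor condition. A diminished boost favors Gq, whereas an unchanged boost despite confirmed blockade argues against it.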